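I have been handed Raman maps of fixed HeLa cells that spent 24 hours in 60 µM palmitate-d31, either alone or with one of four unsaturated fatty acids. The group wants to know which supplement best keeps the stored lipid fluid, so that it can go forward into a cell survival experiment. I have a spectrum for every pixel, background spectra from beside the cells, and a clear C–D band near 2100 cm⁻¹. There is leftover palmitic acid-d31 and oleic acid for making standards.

My ranking will measure every supplement against palmitate alone, so the standards must describe that baseline. Those droplets can be highly ordered, with a narrow band at low wavenumber. The leftover fatty acids would give me a series that changes with ratio yet misses this shape, probably because they mix incompletely. Using only liquid, oleic-rich blends would still leave out the ordered state.

I need DPPC-d62 and unlabeled DOPC. Although droplets are mostly neutral lipid, these phospholipids span nearly the whole cellular range, and my baseline should resemble almost pure DPPC-d62.

1. I will mix them in chloroform at DOPC/DPPC-d62 ratios, x, from 0 to 8 in steps of 0.5, and dry spots on calcium fluoride.
2. I will measure about ten positions per spot at room temperature, confirm that they agree, and overlay the series on droplets from supplemented and unsupplemented cells.
3. I will crop the references to 2000–2300 cm⁻¹, subtract the slope, and normalize.
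4. At each wavenumber, I will regress intensity on x using piecewise cubic Hermite polynomials with knots at 0, 2, 4, 6 and 8, giving y(x).
5. After masking weak pixels, I will fit each spectrum by least squares as αy(x) + βb + γν + δ. Here b is measured background, ν is wavenumber, and α and β are nonnegative.
6. I will inspect residuals, especially at x = 0. Droplets peaking below pure DPPC-d62 get reported as out of range, since the fit probably overstates their disorder.
7. I will rank supplements by how far they raise droplet x, treating close scores at high x as ties because disorder levels off there.

My report will call x an index of chain order, since it measures neither viscosity nor composition. Support for these standards rests mainly on overlays in fixed HeLa cells, so my own replicates must set the tolerances.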